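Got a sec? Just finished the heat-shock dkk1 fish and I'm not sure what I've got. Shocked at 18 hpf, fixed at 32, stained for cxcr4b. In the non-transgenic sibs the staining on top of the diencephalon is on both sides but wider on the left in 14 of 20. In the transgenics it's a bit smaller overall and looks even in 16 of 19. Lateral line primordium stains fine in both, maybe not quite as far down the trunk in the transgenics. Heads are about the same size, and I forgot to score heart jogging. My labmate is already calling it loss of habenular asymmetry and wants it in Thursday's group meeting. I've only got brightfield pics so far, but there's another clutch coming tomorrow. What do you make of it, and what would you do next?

It looks like a real change in the cxcr4b pattern, but it's too early to call it loss of habenular asymmetry, because the even patches may be mostly pineal. cxcr4b also marks pineal projection neurons on both sides of the midline, while habenular expression starts on the left around 28 hpf and is robust by about 36. So at 32 hpf, late or missing habenular progenitors could leave a smaller, symmetric pattern.

My first bet for the cause is delay. The lagging primordium fits, although Wnt inhibition affects the primordium directly, so it's a poor clock here. Similar head size won't exclude a lag of a couple of hours. Close behind is that dkk1 reduces or removes the progenitor pool, since habenular development needs Wnt. True loss of asymmetry comes third. That could be local or follow disturbed Nodal signalling, as your shock comes just before left-sided expression starts in the epithalamus.

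Tomorrow, shock both genotypes together as before and keep some unshocked transgenics. Fix about 20 per group at 36 and 40 hpf for cxcr4b, and at 48 hpf for brn3a to confirm habenular neurons, checking stage by head angle and pigment. Score jogging at 26 to 28 hpf and keep the classes separate. If numbers allow, fix some at 22 to 24 hpf for lefty1 or pitx2, and grow some to 4 dpf for kctd12.1, the better test of lasting asymmetry.

If the left bias appears later, it's delay. Habenular domains that stay small or absent with both markers in stage-matched embryos suggest fewer progenitors, while recovery of size without a left bias supports your labmate. Bilateral or absent lefty1 points to Nodal, and abnormal jogging suggests a wider laterality problem.

Brightfield is fine if you can outline and exclude the pineal. Otherwise use fluorescent in situ with HuC/D and a nuclear stain on the confocal. Take straight dorsal views, hide the genotypes and measure each side, then plot total area alongside left minus right divided by the total. Remount any tilted heads, since a little roll can create or hide a difference. On Thursday, show your current pictures as "smaller, more symmetric epithalamic cxcr4b at 32 hpf in one experiment, possibly mostly pineal, with habenular delay or loss being tested".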